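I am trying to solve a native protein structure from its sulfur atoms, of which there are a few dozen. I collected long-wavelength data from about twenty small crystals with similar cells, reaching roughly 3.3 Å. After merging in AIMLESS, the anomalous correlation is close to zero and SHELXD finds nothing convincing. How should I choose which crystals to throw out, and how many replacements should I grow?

Keep them all for now and change the merging program. Sulfur differences are about 1%, so leftover scaling errors can hide them at any multiplicity. Give every consistently indexed, unmerged data set to phenix.scale_and_merge, keeping Friedel mates separate. Its local scaling and anomalous weighting can make the same measurements solvable. Support for this is limited, so compare both merges in SHELXC and SHELXD. Grow more only if the signal remains weak, and then aim for a multiplicity of a few hundred and overall I/σ well above 100.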